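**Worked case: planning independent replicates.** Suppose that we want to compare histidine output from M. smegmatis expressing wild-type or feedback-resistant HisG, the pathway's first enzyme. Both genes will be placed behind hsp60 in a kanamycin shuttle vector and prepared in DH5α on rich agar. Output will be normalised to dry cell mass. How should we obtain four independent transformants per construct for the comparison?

Unequal biomass might seem the main threat, but normalising to dry mass accounts for it. Less conspicuous is that every replicate descends from a plasmid that must first survive in another species while expressing an unrestrained enzyme. When such activity is harmful, that passage favours broken copies or yields nothing.

Feedback-resistant trpE under hsp60 can be unclonable in DH5α although the wild type is recovered, probably through metabolic toxicity. Rich medium and a missing partner subunit offer no assurance there. Whether HisG behaves similarly is unknown, but four transformants from one inactivated plasmid would agree closely and falsely suggest that feedback hardly matters.

We therefore electroporate most of the desalted variant ligation directly into M. smegmatis, and plate the full recovery on 25 µg/mL kanamycin for three to five days. Small portions of both ligations go into DH5α, where success with the wild type alone would support the suspicion. Our replicates are four separate mycobacterial colonies, each verified by junction PCR and amplicon sequencing of the promoter and entire insert.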